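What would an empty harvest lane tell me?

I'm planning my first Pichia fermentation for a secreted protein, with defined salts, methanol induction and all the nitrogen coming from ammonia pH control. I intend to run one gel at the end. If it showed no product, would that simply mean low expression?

It could also mean the protein was made and destroyed. Secreted AMA1, a malaria antigen, can vanish abruptly and entirely in ammonia-fed Pichia, so check whether yours does. Measure ammonium and run a reducing gel every few hours in a pilot. A band that comes and goes indicates degradation. If you see that, first try 5 g/L ammonium chloride from the outset, alongside an unsupplemented culture and a salt control with 5.5 g/L sodium chloride. Keep the supplement if it preserves more intact protein while the unsupplemented culture loses product again.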